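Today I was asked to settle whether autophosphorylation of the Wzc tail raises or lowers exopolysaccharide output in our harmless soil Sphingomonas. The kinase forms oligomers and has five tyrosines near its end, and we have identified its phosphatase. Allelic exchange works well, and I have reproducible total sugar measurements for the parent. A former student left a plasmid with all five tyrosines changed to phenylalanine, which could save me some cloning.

That plasmid could give me the wrong sign. If a tail hydroxyl binds the adjacent subunit, phenylalanine may break the contact and behave like phosphotyrosine.

I will leave all five tyrosines alone and build a catalytically dead kinase (Walker A lysine to alanine), a phosphatase deletion, and the double mutant. Then I will quantify polymer against the parent. A rise with the dead kinase and a fall with the deletion points to inhibition, and the converse points to stimulation. A double mutant resembling the dead kinase would support the phosphatase acting through it.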